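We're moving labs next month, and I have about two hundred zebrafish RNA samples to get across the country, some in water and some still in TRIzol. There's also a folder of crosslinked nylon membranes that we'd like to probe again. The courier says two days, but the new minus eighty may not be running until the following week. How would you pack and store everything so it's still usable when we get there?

I'd ship the RNA on dry ice to a borrowed minus eighty, arranged now, or leave it behind until yours is stable.

1. Keep TRIzol samples unextracted. Seal them in secondary containment with absorbent, and declare both the phenol-containing reagent and dry ice to the courier.
2. Split irreplaceable samples between two shipments, with an inventory.
3. Use a thick, vented foam box with 15 to 20 kg of dry ice, and ship on Monday.
4. Carry the membranes dry between filter papers at room temperature. Check with radiation safety if any are still hot.

Without a freezer, top up the dry ice every day or two in a ventilated room. Alternatively, add 0.1 volume of 3 M sodium acetate and 2.5 volumes of ethanol to aqueous samples on arrival, and store at minus twenty.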